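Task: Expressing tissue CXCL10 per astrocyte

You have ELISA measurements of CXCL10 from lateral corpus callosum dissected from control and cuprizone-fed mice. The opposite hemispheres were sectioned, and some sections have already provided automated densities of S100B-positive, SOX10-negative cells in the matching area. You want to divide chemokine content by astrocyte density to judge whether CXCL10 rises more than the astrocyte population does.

Likely fault: The denominator is incomplete. Laterally, S100B can overlook roughly a third of astrocytes, despite working well at the demyelinating midline. If the overlooked share changes with treatment, your ratio shifts even when CXCL10 per astrocyte is constant. SOX10 exclusion cannot restore those cells.

Test: Stain leftover sections from both groups for GFAP, S100B, SOX10 and DAPI, holding the lateral position fixed. Among SOX10-negative cells, divide the number positive for each marker by the number positive for either. These coverage values are ceilings, since doubly negative astrocytes remain invisible.

Remedy: Recount with the marker whose coverage is high and comparable between groups, probably GFAP here. Score GFAP in a shell around each three-dimensionally segmented nucleus, demanding continuity with a soma or emerging process. Verify against blinded hand counts in both groups, then recalculate the ratio.

Limits: Evidence for the size of the shortfall is thin, so never apply a blanket correction. Report CXCL10 relative to marker-positive astrocytes. Because reactivity raises GFAP, confirm any density change with locally validated ALDH1L1.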